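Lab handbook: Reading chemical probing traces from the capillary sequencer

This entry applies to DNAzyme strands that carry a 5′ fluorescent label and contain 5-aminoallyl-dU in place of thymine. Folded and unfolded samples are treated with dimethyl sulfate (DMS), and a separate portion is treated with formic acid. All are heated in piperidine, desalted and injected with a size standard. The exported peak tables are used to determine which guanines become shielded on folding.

1. Predict formic acid peaks at A, G and aminoallyl-dU (X), and DMS peaks at G and X. The strand breaks at X in both reactions, whichever instrument separates the products.
2. Align the traces using the size standard, then number them from a recognisable group of peaks. Cutting at residue n leaves n−1 labelled nucleotides, but dyes and modifications alter apparent size.
3. Label each shared peak G or X from the sequence. If you skip X as you would thymine, each X peak displaces subsequent calls toward the 3′ end by one purine in the acid trace, or one guanine with DMS.
4. Confirm that the resolved acid peaks match the total of A, G and X, since a mismatch can reveal miscounting.
5. Calculate 1 − (folded area / unfolded area) from baseline-corrected areas normalised to total signal. Exclude X, which does not report guanine N7 accessibility.
6. Check new constructs against a thymine version, which should lack the X peaks, because this behaviour is known from just one enzymatically made aptamer. A flat piperidine-only trace cannot rule it out.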